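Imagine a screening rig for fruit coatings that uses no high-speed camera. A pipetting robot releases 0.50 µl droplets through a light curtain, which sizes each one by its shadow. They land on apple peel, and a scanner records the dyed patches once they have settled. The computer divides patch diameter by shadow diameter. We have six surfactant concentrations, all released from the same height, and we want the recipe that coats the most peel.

Rank the recipes by the scanned area of their patches, making sure that each patch received the same volume of liquid. That area is the coverage we care about.

Why set aside the computer's ratio? A light curtain measures the outside of a droplet, including any bubble within it. Pipetted surfactant can hold bubbles, and richer recipes may hold them more often. A droplet that is one-quarter air loses roughly a tenth of its score for the very same patch, which can push a close winner down the table.

If you want to normalise, work out the diameter from the liquid volume V as (6V/π)^(1/3). Ours is 0.985 mm. Then convert each area A into a diameter, √(4A/π), and divide by that value.

Now, the evidence for bubbles is only qualitative and comes from a single surfactant, so test your own rig. Plot shadow diameter against concentration. If it climbs while the ratio sinks, photograph some falling droplets and weigh a batch. See whether bubble-free droplets give the same order, and remember that a packing-house nozzle may rank the recipes differently.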